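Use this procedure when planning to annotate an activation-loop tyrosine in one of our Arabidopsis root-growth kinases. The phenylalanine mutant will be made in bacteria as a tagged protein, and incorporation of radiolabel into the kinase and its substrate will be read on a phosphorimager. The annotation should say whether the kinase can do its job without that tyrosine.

1. Clone mutant, wild type and a kinase-dead control with both glutathione S-transferase (GST) and maltose-binding protein (MBP), and verify the sequences. One tag can mislead: SnRK2.6 Y182F can be nearly silent with GST but active with MBP in vitro, while its wild type works with both. Other kinases therefore need checking.
2. Run equal molar amounts through a brief time course and image one gel. This matches enzyme amount, timing and exposure, any of which might otherwise pass for a tag effect.
3. Purify again and repeat, so that one bad batch cannot decide the annotation.
4. Calculate (mutant − kinase-dead) / (wild type − kinase-dead) from linear rates, to remove background and give each tag its own reference. Score kinase and substrate bands separately.
5. Record each ratio with its tag. Mark reproducible disagreement as construct-dependent and treat the mutant as impaired, since for Y182F the low activity is what matches the plant.
6. Test function in null plants using the native promoter, alongside a wild-type rescue with comparable protein levels. Enter "dispensable" only when the mutant restores root growth.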